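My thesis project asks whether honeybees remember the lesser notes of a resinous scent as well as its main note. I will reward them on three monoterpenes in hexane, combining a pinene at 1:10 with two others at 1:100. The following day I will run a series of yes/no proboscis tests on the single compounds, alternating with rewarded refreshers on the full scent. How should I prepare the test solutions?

Most people would reuse the training solutions, but tests at those strengths, later in a series, can make the lesser notes look just as well learnt as the main one. That could reflect learning during your refreshers, or it could be that even a slight memory suffices when the odour is intense. In a blend of this kind, the main note's advantage shows when testing begins at 1:1000, where it alone rivals the full scent. Make up all three at 1:1000, finish those tests, and only then move to 1:100 and 1:10.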